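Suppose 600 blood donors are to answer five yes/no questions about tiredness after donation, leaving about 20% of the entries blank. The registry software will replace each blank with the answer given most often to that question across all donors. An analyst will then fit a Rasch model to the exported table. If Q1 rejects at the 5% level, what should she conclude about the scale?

A donor with tiredness θ endorses an item of difficulty δ with probability p = 1/(1 + exp(δ − θ)), so real answers scatter with variance p(1 − p). Rounding p substitutes an answer fixed by both donor and item, and such filling inflates Q1 rejection.

The registry's rule, however, contains no θ. Every donor receives the same replacement for a given question, and that rule does not inflate rejection, although it distorts difficulties. She should therefore take the misfit seriously and inspect the items as usual, estimating difficulties from the original answers.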